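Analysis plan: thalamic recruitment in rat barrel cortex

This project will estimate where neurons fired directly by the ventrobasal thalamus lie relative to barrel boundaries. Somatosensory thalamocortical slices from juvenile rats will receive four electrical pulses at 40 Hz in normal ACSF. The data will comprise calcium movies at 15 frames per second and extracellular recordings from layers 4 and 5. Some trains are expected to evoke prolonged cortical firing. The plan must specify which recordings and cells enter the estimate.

Slow imaging of a recurrent circuit cannot tell direct spikes from network-driven ones, and no current is guaranteed to evoke only the former. In young mouse auditory slices, limited evidence indicates that network bursts (UP states) can begin below the threshold for detectable early spiking. We treat this as a risk in rat barrel cortex and will measure both thresholds.

Pulse-locked spikes and UP states will be scored separately in both layers across approximately 10–150 μA. If early spiking is reliable and saturates below burst threshold, movies from that plateau in normal ACSF will be analyzed.

Otherwise, movies will be acquired in 40 μM APV, at a locally determined current that evokes bursts on consecutive trials before the drug and none after it. Inclusion will require a persisting early field potential. A sample of responders will be patched to assess latency and jitter, with 10 μM CNQX plus 40 μM APV to test for antidromic firing.

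Because APV may silence direct responders despite a preserved field potential, estimates obtained in it will be reported as describing a possibly biased subset.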